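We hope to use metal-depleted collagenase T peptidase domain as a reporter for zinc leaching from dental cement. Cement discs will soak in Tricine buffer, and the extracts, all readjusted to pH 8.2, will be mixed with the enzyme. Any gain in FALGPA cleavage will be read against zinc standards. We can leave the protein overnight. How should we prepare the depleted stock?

Cements can shift pH and thereby enzyme rates, but your readjustment deals with that. The harder demand is that your detector is made by disabling a protein which the analyte must then repair. If the preparation does more than vacate the binding site, the detector stays silent however much analyte arrives.

For a zinc reporter you might naturally reach for 1,10-phenanthroline. An overnight exposure can leave this domain about half active and unresponsive to zinc, with or without calcium, possibly through damage to the site. Standards and extracts would all resemble the blank, and real leaching would go unseen.

Prepare the stock with 10 mM EDTA overnight at 4 °C, then desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. This treatment is reversible, but zinc alone does essentially nothing, so include 10 mM CaCl₂ in every blank, standard and extract. Because labs report differing outcomes, first compare both chelators against a mock, adding 10 µM ZnCl₂, calcium, both or neither. Look for about a fourfold response to both metals over a substantial background, and make sure that window is wide enough for your standard curve.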